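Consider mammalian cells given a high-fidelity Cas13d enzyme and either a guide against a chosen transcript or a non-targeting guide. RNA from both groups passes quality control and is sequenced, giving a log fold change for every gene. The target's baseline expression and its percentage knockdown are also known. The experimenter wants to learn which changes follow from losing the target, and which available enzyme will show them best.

Only target-bound enzyme cuts bystander RNAs, so non-targeting controls cannot cancel that effect. Schematically:

Observed change = knockdown response + collateral effect.

The last term grows with target abundance and depends on the variant. For abundant targets, DjCas13d can make it span hundreds of genes while rRNA appears intact. Choosing hfCas13d shrinks it while roughly preserving knockdown. Therefore, look up abundance first, and use hfCas13d when it is high.

Because laboratories report differing outcomes, check each enzyme with an untargeted reporter. A targeting-to-control signal ratio reproducibly below one suggests collateral cleavage.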